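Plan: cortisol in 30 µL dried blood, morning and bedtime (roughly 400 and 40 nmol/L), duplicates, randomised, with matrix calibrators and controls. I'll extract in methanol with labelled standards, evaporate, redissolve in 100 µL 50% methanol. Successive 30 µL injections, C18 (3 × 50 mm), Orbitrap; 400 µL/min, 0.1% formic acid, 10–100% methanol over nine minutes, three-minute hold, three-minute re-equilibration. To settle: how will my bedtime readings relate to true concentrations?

Let's follow a bedtime sample through. Our 30 µL at 40 nmol/L contains 1.2 pmol of cortisol, and we inject 30% of it, or about 130 pg before extraction losses. That should be comfortably measurable on an Orbitrap.

Next we look at the injection, because we are putting 50% methanol onto a column equilibrated at 10%. The column holds roughly 220 µL of liquid, so our plug is about a seventh of that. A polar analyte could smear or break through, but cortisol is still appreciably retained on C18 in 50% methanol. It travels only a short way before the weak mobile phase catches up and holds it. Any modest broadening also affects the labelled standard and calibrators, so the ratio survives.

Now we ask what one injection leaves for the next. With randomisation, some bedtime samples will follow morning samples ten times stronger. To raise them by 10%, we would need 1% carryover. A working autosampler with a needle wash typically gives roughly 0.1% or less, which adds at most about 0.4 nmol/L. Cortisol elutes well before the top of the gradient, and the hold supplies about five more column volumes of methanol, so little should remain on the column.

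Blood phospholipids are more persistent, and some could emerge in later runs and suppress ionisation. However, the co-eluting labelled cortisol is suppressed to nearly the same degree, and our calibrators share the matrix. Suppression would have to remove most of the signal before it seriously harmed the measurement.

So we should expect bedtime readings close to the true concentrations, around 40 nmol/L within roughly 10–15%, with the tenfold morning-to-bedtime difference preserved. We can run the plan as written, using a blank after the top calibrator and the low control to confirm performance, and report the results as whole-blood concentrations.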